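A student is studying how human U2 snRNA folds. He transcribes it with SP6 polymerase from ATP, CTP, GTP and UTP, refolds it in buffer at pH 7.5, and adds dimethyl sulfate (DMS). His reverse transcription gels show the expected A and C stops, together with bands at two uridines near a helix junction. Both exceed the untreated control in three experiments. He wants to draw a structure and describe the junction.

Pseudouridine is read as U in sequencing but appears to react more readily with DMS, so reproducible U stops in cellular RNA may mark modified bases.

**1. When would such bands need a modification test?**

They need one when RNA made in cells is probed near neutral pH and read by stops. The association has not held in every laboratory, so check each candidate by mapping with the carbodiimide CMCT before offering a structural explanation.

**2. Does this student need that test?**

He does not. Cellular U2 contains many pseudouridines, but enzymes install them after transcription. His copy was built from ordinary UTP and folded in buffer, so its uridines are unmodified, even at positions that cells would convert.

**3. How should he finish the analysis?**

He should subtract background, normalize, and fold with A and C restraints as usual, entering G and U as missing in the folding input. The two bands stay in his reported profile. He can suggest an unusual local environment at the junction, although the bands alone cannot establish its geometry.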